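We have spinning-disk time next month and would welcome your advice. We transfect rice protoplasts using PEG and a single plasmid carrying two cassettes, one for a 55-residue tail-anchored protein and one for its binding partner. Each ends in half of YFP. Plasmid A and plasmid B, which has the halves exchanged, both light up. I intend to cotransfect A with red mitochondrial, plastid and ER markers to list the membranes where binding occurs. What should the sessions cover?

Give B the same microscope time as A. Their fluorescence tells you that complexes form, but the two could be on different membranes. Either YFP half can interfere with sorting of such a short protein, so a list based on A might omit a real site or include a false one.

First, run both plasmids against all three markers in the same protoplast batch, with noninteracting and single-color controls.

Next, repeat with both fragment assignments at the small protein's N terminus. Start that cloning now, because a tail anchor and its neighboring residues carry targeting information, and your present tags sit right beside them.

Vary the plasmid dose as well, beginning with the least that gives a readable image and keeping total DNA constant with empty vector. Putting both cassettes on one plasmid does not prevent overexpression from changing the pattern.

Quantify marker overlap for each condition in three independent transfections, without pooling configurations. Your constructs may all agree, but that cannot be predicted. If they differ, describe each and seek confirmation by immunolocalizing the untagged protein.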